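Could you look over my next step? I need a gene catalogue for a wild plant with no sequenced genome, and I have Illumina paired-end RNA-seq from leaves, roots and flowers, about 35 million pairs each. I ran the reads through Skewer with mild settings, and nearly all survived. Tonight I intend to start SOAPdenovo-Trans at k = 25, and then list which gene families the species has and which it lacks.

Tonight's run could report many genes as absent when they are sitting in your reads. At k = 25, SOAPdenovo-Trans can recover only about half as many conserved BUSCO genes from mildly trimmed reads as from strictly trimmed ones. Residual errors or adapters probably disrupt its graph, though that is unproven.

Decide on the assembler first. Trinity or Trans-ABySS is the safer default, and mild trimming slightly benefits both. If you keep SOAPdenovo-Trans, follow this plan.

1. Return to the raw reads and correct them with Rcorrector.
2. Run Trimmomatic with adapter clipping, then SLIDINGWINDOW:4:15 and MINLEN:30. Keep those settings even if a quarter of the reads go.
3. Assemble at k = 21 and with multiple k-mers as well as at 25. On strictly filtered reads, those alternatives can equal or beat Trinity, so run it alongside.
4. Compare BUSCO recovery, complete open reading frames and the fraction of reads mapping back, using your original recipe as a baseline.

Draw up the gene family list from the best assembly.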